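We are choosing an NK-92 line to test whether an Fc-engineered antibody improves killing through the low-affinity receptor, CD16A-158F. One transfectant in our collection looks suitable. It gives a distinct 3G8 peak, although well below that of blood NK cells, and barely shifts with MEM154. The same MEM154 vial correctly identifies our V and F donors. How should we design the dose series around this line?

The 3G8 peak lies well below that of blood NK cells, which matters before any dosing. Signal over isotype is roughly 1 + (receptor number × signal per receptor)/background. MEM154 gives little signal per F receptor, but scarce V receptors also push this ratio toward 1. That probably explains why V transfectants can stain weakly while 3G8 still detects them. Donors, with abundant receptor, never test this range. Sequence the line's CD16A cDNA across residue 158 first, or your supposed F dose curve may describe V.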